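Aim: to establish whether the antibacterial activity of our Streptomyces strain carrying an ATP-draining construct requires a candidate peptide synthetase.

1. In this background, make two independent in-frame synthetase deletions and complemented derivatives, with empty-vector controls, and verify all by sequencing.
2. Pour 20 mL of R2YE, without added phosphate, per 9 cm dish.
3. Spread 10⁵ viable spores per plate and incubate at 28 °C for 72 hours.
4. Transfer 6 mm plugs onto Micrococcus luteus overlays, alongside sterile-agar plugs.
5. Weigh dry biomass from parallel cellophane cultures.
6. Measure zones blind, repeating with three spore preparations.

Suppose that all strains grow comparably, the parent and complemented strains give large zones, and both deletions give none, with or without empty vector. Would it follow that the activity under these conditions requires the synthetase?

A clear zone tells us that something in the plug inhibits Micrococcus, so we should consider everything the plug carries. R2YE brings concentrated sucrose, salts and trace metals, but the sterile plugs test those, and the deletion plugs come from the same medium. An ATP drain can increase sugar consumption and acid release, which sterile agar would not mimic. However, R2YE is buffered, and the deletions carry the same drain and grow comparably without producing zones. Acidification caused by the construct alone therefore does not explain the pattern.

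Omitting phosphate can switch on several secondary metabolic pathways, and agar depth affects both nutrient supply and product concentration. Here every strain receives the same medium and volume, and the claim is restricted to those conditions. Cellophane can alter development and retain some secreted material, so the parallel biomass is an imperfect proxy for growth on bare agar. Still, it never touches the assayed cultures, and it would have to conceal a severe growth defect specific to the deletions to mislead us.

The genetic tools could have effects of their own. A vector might disturb its integration site or alter metabolism, but empty vector restores nothing, whereas the vector carrying the gene restores activity. That comparison also argues against carryover of a selection antibiotic. Effects on downstream genes, stray mutations or accidental loss of the ATP drain are unlikely with two verified, independent in-frame deletions that are both rescued. The synthetase might act indirectly, for example by making a siderophore or signal needed to produce another inhibitor, but the activity would still require it.

None of these risks holds up as an alternative explanation for the stated results, so I would go ahead as planned. We could conclude with high confidence that the detectable activity against Micrococcus luteus, in this background and under these culture conditions, requires the synthetase. Whether its peptide product is itself the inhibitor is a separate question from the one asked.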